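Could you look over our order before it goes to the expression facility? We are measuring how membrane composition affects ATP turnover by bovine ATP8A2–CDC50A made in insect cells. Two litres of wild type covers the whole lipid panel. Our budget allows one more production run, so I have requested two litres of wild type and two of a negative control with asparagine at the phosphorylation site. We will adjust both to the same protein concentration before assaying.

What catches my eye is the equal volume allotted to the aspartate mutant. That substitution can drastically cut expression of a flippase and its partner together. It does so in yeast Drs2p–Cdc50p, although this lone example cannot predict the outcome in insect cells. I would proceed as follows.

1. Add a construct with glutamine replacing the actuator domain's dephosphorylation glutamate, and pencil it in for production. The Drs2p counterpart, E342Q, lacks specific activity yet is recovered as abundantly as wild type.
2. Request small test expressions of all three. Immunoblot ATP8A2 and CDC50A at equal total membrane protein.
3. Purify from matching culture volumes and estimate each mutant's relative yield, r, using diluted wild type as the standard. Order 2/r litres of your chosen control.
4. Avoid concentrating a poor preparation to match, which could boost its background about 1/r-fold. Compare backgrounds in equal volumes of eluates handled alike.
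5. Subtract rates without phosphatidylserine from rates with it. Your control should show no increase despite containing normal quantities of both subunits.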